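Declare two unequal things equal, and a calculation will bend another quantity to compensate.

In NMR binding experiments, free and bound protein are usually assigned the same rate of signal decay. If the complex's signal fades faster, the fit reports too little complex and too weak an affinity, while still matching the data.

In fluorescence lifetime experiments, association shortens a tag's glow. Mutants are often assigned the wild-type baseline, yet their own can differ, for unknown reasons. A longer true baseline makes association look weaker.

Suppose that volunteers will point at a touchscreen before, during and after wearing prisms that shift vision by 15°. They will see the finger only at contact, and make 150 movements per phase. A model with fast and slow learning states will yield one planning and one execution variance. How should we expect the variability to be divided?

This model equates noise across stages of learning, so any real difference must distort its estimates.

| Method | Treated as equal | What bends |
|---|---|---|
| NMR | Free and bound decay | Bound population |
| Lifetime | Variant baselines | Association |
| Prisms | Early and late planning noise | Noise shares |

The direction comes from cursor rotations, where planning noise appears to grow with the fast state's magnitude. Ignoring that gives execution too much and planning too little. Suspect the same with prisms, and test it before blaming the muscles.

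Fit fast planning variance as s² + κ²x_f², where x_f is the fast state, against constant noise and error-dependent execution noise. Residual lag-one autocovariance should be more revealing than AIC. Remove each noise-free trajectory, use 21-trial windows, and compare with simulations. After the prisms go on, persistent planning noise predicts a rise, whereas corrections of execution noise predict a fall.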